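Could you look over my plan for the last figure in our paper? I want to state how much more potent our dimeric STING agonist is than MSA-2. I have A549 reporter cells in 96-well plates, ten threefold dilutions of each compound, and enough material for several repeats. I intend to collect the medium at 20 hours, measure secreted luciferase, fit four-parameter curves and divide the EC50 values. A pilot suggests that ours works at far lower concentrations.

Collect complete curves at both 8 and 24 hours, and add an onset experiment. With a reporter that builds up in the medium, a late harvest gives a slow starter time to improve its EC50. Your 20-hour quotient might therefore say a great deal about when you harvested.

1. Lengthen both dilution series to catch a midpoint that moves 100-fold. Keep the plates matched, and confirm that the early curves have a clear floor and ceiling.
2. For each harvest, divide the EC50 of MSA-2 by that of your dimer.
3. For each agonist, compute S = EC50(8 h)/EC50(24 h). Your dimer's advantage changes by S(dimer)/S(MSA-2). Test the logarithm of this factor against zero over independent repeats, and sample further times if it differs.
4. Dose each agonist at its 24-hour EC80, and blot phospho-STING against a loading control from 30 minutes to 6 hours. A lag would show slower onset without explaining it.

Similar shifts justify one number covering 8 to 24 hours. Unequal shifts mean the figure should show each ratio with its time, presenting neither as definitive.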